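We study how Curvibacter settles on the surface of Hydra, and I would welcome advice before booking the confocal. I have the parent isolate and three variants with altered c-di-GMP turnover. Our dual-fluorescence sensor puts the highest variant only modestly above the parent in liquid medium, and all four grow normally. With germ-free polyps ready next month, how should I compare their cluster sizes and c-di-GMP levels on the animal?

Use the month to prepare eight lines: each strain with the sensor alone, and each with constitutive GFP alone. A sensor is expressed more as c-di-GMP rises, so it can disturb clustering selectively in your highest variant. Normal growth and a modest signal in medium do not exclude that.

Colonize separate polyps with equal doses and image them after the same interval. Assign most polyps to GFP, since all reported cluster sizes and counts, zeros too, will come from them.

Before looking at any ratios, ask whether the two lines of each strain form equally large, numerous and compact clusters. Start with the highest variant, because a match in the parent cannot vouch for it. Resolve any conflict with a third label, such as constitutive mCherry.

For matching strains, outline clusters in the constitutive channel and compute (responsive − background)/(constitutive − background). For the others, state that no reliable value on the polyp was obtained, and offer readings from culture and inoculation medium as indirect support.

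Such interference is only thinly documented. If all four strains pass on polyps, the sensor can do both jobs in future.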